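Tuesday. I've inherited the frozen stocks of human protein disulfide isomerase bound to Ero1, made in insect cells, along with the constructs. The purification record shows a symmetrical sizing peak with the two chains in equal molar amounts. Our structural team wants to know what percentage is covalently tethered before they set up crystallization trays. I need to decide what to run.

Normally I'd block with N-ethylmaleimide and trust a nonreducing gel, but that could hide most of the tether. The isomerase's resolving cysteine, apparently buried, escapes blocking and severs the bond on unfolding. Raising the dose won't rescue it. I'll therefore make Cys400Ala and process both complexes together, checking that their adducts co-migrate. For equal loads, I'll compute 1 − (nonreduced monomer ÷ reduced monomer). Low wild-type linkage despite equimolar purification, with high mutant linkage, would suggest cleavage. I'll send all three measurements, marking wild type as a minimum and the mutant as possibly overstabilized.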